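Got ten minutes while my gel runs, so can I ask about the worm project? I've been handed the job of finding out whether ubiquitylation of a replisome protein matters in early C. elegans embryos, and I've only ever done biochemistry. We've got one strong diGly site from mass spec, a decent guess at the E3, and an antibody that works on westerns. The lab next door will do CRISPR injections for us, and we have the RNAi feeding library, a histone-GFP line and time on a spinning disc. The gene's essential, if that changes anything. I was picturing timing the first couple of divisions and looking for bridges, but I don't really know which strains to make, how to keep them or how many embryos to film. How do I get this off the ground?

Ask next door to make the lysine-to-arginine mutation at the endogenous locus, with a silent restriction site for genotyping. Get two independent lines, sequence them and outcross twice. Since the gene is essential, order a fluorescent balancer for that region from the CGC now. Keep worms at 20 degrees on OP50, freeze stocks early and cross in histone-GFP. Allow about two months.

If homozygotes are fertile, film their embryos, because early divisions run on maternal protein. First count hatching from about ten mothers per strain, and blot to check protein levels. If they're sterile, keep the line balanced and lean on E3 RNAi.

While you wait, practice by feeding L4s E3 RNAi for 24 to 48 hours, with empty vector as the negative control and div-1 as a positive for delay. Dissect adults in egg buffer, mount on 2% agarose and take a small stack every 15 to 20 seconds at low power and constant temperature. Film 15 to 20 embryos per condition over three days, scoring bridges and the time between nuclear envelope breakdowns in P0, AB and P1. Replication problems typically delay P1 most.

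If the mutant has a defect, the substitution itself could be impairing the protein. That doesn't always happen, so check yours: credit ubiquitylation only if losing the E3 gives the same defect and combining the two is no worse.

If the mutant looks normal, try partial div-1 RNAi to expose a weak defect, and check whether a neighboring lysine is taking the ubiquitin.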